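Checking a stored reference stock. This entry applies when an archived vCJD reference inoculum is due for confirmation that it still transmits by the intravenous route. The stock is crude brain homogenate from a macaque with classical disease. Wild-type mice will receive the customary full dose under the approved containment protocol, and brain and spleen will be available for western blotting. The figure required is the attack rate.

Use the standard blots for this job. They undercount when mice or macaques receive vCJD blood products intravenously, where over half of sick recipients are blot-negative and scoring requires cord staining, clinical signs and blinded histology. Soluble brain fractions sometimes cause blot-negative illness as well. This stock, however, is crude brain from a classical case, which gives blot-positive disease even when delivered by vein.

1. Confirm the stock's identity against the inventory. The choice of readout depends on its being unfractionated brain from a classical case.

2. Keep mice of the same age given normal brain homogenate. They provide a clinical baseline and negative tissue for the gels.

3. Observe the animals on the usual schedule and record the onset of signs. These records give incubation periods and ensure that humane endpoints are met.

4. Collect and freeze brain and spleen at the endpoint or the planned close of observation. Note early deaths from unrelated causes separately, because those mice may not have had time to become positive.

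5. Run the routine protease digestion and PrP blot with known positive and negative tissue. The positive shows that detection worked, and the negative shows that normal PrP was fully digested.

6. Score a mouse as infected if either organ shows the characteristic protease-resistant bands. Repeat any run whose controls fail, since its lanes cannot be interpreted.

7. Divide positive mice by evaluable mice, and give both numbers with any exclusions. This allows comparison with the stock's earlier records.

8. File the result as a check of this stock only. Success with crude brain cannot validate the scoring of a blood experiment.

No additional cord survey or onward bioassay is needed for this question. Report the attack rate from the blots.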